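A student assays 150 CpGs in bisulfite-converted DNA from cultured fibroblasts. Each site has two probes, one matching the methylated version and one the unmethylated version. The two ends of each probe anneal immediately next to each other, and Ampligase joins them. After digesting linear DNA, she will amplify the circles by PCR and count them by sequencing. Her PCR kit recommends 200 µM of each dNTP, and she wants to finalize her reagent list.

Question 1. When can generous dNTPs harm probe capture?

They can reduce inserts when Stoffel fragment fills long gaps on converted DNA before ligation. Starting at 5–50 nM may help there, although reports conflict and users should check by sequencing a titration.

Question 2. Does that concern apply here?

It does not. Her probe ends are adjacent, so circles form without any polymerase filling a gap.

Question 3. What should she use?

She should ligate without dNTPs and use the recommended 200 µM of each for PCR. Nanomolar amounts would starve amplification.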